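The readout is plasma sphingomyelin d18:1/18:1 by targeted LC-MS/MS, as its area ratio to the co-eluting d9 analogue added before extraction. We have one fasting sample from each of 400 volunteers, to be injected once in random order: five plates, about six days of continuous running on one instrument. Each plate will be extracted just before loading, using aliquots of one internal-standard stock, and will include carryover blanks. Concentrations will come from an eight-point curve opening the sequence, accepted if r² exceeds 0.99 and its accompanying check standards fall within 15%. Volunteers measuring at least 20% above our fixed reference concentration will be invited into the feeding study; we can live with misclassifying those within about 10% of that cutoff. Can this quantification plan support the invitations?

Let's see what could move someone across that cutoff. Extraction losses and ion suppression should largely cancel, since the d9 standard goes in first and co-elutes. One stock avoids differences between preparations, extracting each plate just before loading limits ageing, and the blanks will reveal carryover. Single injections add scatter, but for an abundant lipid I'd expect a few percent, which you can tolerate.

Then there's converting the ratio to a concentration. You're using the first day's curve on day six, which assumes the same sample would still give the same ratio. Does the internal standard guarantee that? It cancels whatever affects both compounds equally, but they're measured in separate mass channels. A shift in mass calibration or transmission can affect one more than the other, and changing sensitivity can alter the ratio if either signal is near saturation. The ratio may well hold, but nothing here would tell you, because the check standards accompany the opening curve and blanks can't show a change in slope.

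Would random order rescue it? That stops drift from tracking volunteer characteristics, but each person is still compared with a fixed number. Call the reference 100, so the cutoff is 120. A downward drift of 15% would make someone at 138 read about 117, and you'd miss a person well outside your grey zone. For that matter, the opening checks could pass with a bias that large, and a high r² doesn't exclude it.

So I wouldn't issue invitations from the opening curve alone. Keep the design, but bracket each plate with calibrators and quantify its samples against those. Also run aliquots of one plasma control, with an assigned concentration near the cutoff, every ten to fifteen samples, requiring agreement within about 5% and recalibrating and reinjecting any stretch that fails. With those two additions, I'd expect the measurements to support your invitations.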